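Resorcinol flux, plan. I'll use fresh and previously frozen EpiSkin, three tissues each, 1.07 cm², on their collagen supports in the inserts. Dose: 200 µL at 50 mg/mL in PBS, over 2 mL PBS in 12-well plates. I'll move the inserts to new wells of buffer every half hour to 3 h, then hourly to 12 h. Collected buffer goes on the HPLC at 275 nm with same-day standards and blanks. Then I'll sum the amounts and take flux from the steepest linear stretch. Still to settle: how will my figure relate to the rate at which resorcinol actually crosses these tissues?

The samples meet plastic, air and tissue while the standards do not, so losses during collection would not cancel in calibration. However, resorcinol is very water-soluble, barely volatile from water and reasonably stable for hours at neutral pH. The dose is 10 mg, and even 0.1% of it in one well is 10 µg, against plausible adsorption of roughly a microgram or less. A 20 µL droplet carried on an insert is only 1% of a sample and is mostly counted in the next well. These losses are too small to matter.

The driving concentration could also differ between groups, because leakier tissue drains its donor faster. At an illustrative permeability of 0.001 cm/h, only about 6% leaves in 12 hours. At 0.02 cm/h, roughly 10% leaves each hour and the curve bends, but half-hourly sampling captures the early slope. Even then, each receptor portion reaches only about 0.5% of the donor concentration, so sink conditions hold. Depletion lowers the real flux without making its measurement wrong, although it matters when converting to a permeability coefficient.

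Finally, the collagen support holds some resorcinol and adds resistance. Being highly hydrated, it should impede this small molecule much less than an intact stratum corneum does. Its share would grow if freezing badly damaged the barrier, somewhat compressing the difference between groups, but it is part of the tissue being tested.

The summed amounts should therefore track what actually crosses, and their slope divided by 1.07 cm² should be a good estimate of the maximum, approximately steady flux through epidermis plus support, for both fresh and frozen tissues. The plan stands. The fit should span at least three or four points, with the fraction of dose already delivered noted, and the result applies to that interval at this dose and temperature.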